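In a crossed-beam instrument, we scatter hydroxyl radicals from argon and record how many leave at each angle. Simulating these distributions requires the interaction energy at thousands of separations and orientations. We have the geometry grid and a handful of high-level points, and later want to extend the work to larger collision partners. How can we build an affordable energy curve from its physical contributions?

Scattering reflects repulsion, electrostatics, induction and dispersion. Hartree–Fock describes the first three approximately but omits the fourth. If the remaining nondispersive correlation and triples contributions roughly cancel, we obtain HFLD:

ΔE_int = [E_ref(pair) − E_ref(radical) − E_ref(argon)] + E_disp.

The local coupled-cluster calculation of E_disp needs a restricted determinant, so supply quasi-restricted orbitals derived from unrestricted Hartree–Fock (UHF). It seems consistent to reuse that determinant in the bracket, but the sum imposes no such condition. Moreover, E_disp is nearly independent of the reference, so the bracket should be chosen on its own merits.

Evaluate it with UHF, using the full pair basis for all three energies. UHF is about as accurate as restricted choices for small radicals and tends to be better for aromatic radical cations with water. Its failures in MP2 do not carry over to this sum.

Track ⟨S²⟩ for the radical and across the grid. Try restricted energies only if it strays far from 0.75, treating 0.2 as an uncalibrated warning. Finally, test the assumed cancellation against your high-level points.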